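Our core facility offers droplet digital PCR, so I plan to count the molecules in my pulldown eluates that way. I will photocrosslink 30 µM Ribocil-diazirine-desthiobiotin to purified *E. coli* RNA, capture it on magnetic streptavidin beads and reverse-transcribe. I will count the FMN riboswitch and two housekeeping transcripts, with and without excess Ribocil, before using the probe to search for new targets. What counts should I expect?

I expect riboswitch counts to fall with competitor, but housekeeping counts may still sit well above a DMSO blank. Pretagged probes can capture unrelated RNA independently of their ligand while passing target competition. That RNA is really in the eluate, so droplets will count it too.

Crosslinking an alkyne probe and clicking desthiobiotin on afterwards, with precipitation before and after the click, gives two- to threefold better selectivity by RT-qPCR here, though background persists. For the target search I will use that entire workflow, with a matched ligand-free probe as the baseline.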